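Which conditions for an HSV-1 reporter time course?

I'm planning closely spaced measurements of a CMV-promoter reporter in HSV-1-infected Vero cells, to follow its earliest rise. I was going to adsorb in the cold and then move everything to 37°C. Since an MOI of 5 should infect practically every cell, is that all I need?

Best answer: Infecting them all doesn't start them all together. Expect three hours or more between the earliest and latest cells, which blurs neighboring samples. Your best lever is temperature: after an hour at 4°C, go straight to 39°C and stay there. Use MOI 20 too, though extra virus alone helps less. This works for your reporter and cells, but verify it separately before extending it to native genes, since CMV's promoter responds to heat. Go with 39°C and MOI 20, alongside time-matched mocks at that temperature.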